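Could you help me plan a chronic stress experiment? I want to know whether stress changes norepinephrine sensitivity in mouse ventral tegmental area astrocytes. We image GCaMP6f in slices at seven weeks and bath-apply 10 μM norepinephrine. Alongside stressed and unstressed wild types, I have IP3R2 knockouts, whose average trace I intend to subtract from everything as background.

Keep the knockouts as a separate biological group, because subtracting them could remove real calcium signal. Most of their somata may produce a prolonged rise reaching about a third of the wild-type oscillation height, though this is not widely established.

Begin with a pilot in unstressed wild types. Your dose can recruit almost all somata, but whether they respond at all differs among laboratories, and the cause is unknown. Once yours respond, take F0 before application and calculate (F − F0)/F0. Compare each group's maximum, integral and time course for sixty seconds from onset.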